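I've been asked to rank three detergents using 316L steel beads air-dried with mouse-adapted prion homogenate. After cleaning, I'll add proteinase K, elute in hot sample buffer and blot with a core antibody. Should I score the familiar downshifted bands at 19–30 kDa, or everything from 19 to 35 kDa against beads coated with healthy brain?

The first option borrows its definition of a positive from samples prepared another way. Such definitions fail selectively, throwing out whichever real cases are least typical. Electrophysiologists face this with tiny immunosuppressive cells from mouse tumours: leak distorts the voltage at which their proton currents reverse, so the standard requirement would probably reject many sound recordings.

My borrowed requirement is the shift, which comes from free homogenate. I'll be digesting protein still stuck to steel, and could credit a detergent with removing material I had merely declined to count.

Resistant prion protein on these beads can persist as weaker bands at undigested positions, possibly because adsorption hides the cleavage sites. So I'll take the second option. I'll start at 25 µg/mL enzyme for 30 minutes at 37°C, shaking, and run both bead types and both free homogenates with and without it. Provided the healthy samples show clear signal and then lose it, and infected homogenate shifts, I'll count whatever survives on infected beads, shifted or not.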